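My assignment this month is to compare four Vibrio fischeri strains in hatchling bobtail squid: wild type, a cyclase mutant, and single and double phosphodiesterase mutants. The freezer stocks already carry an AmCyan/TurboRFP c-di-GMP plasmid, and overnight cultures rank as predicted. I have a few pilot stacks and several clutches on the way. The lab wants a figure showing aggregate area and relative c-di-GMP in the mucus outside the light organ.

These images come from living cells that have to make the fluorescent proteins while they gather in mucus. AmCyan is always on, whereas TurboRFP production follows c-di-GMP. My double mutant will therefore express the most sensor, and it could form small, loose groups for that reason alone. I might get the size order backwards, and the overnight cultures would not have warned me. I need a measure of shape that is independent of the sensor.

First, I will return to the unlabeled stocks and give each only constitutive GFP. GFP and sensor versions will go into different hatchlings at matched doses, for imaging at about three hours.

Second, the area panel and all counts will come entirely from GFP animals, with zeros retained. They get the bulk of each clutch, as even a hundred or so per strain may leave a size difference borderline.

Third, I will set each strain's two versions side by side and assess aggregate area, number and compactness. The double mutant goes first. This comparison decides which sensor data I can use, and wild type cannot pass it on another strain's behalf. Should a pair conflict, I will use constitutive mCherry as the tiebreaker.

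Fourth, for strains that agree, I will segment on AmCyan and calculate (TurboRFP − background)/(AmCyan − background).

Fifth, any strain that disagrees gets marked "not reliably measurable in the host." I can add its readings from culture and from seawater under inoculation conditions, flagged as indirect. Scattered cells would fit with high c-di-GMP, but would not prove it.

Finally, to link a phenotype to high c-di-GMP without the sensor, I will introduce a heterologous phosphodiesterase and check for rescue alongside an empty-vector control.

Little is established about how much induction causes trouble, or whether expression load is really the cause. I therefore cannot assume that the single mutant is safe either.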